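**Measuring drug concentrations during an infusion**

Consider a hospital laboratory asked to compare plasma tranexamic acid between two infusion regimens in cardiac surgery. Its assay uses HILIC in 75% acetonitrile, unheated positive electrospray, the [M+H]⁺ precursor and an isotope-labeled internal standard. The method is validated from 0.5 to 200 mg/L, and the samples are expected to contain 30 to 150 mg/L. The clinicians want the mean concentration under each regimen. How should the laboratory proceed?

The usual approach is to monitor the protonated molecule, and its weakness is that it can leave most of the signal unused. In acetonitrile-rich eluent on an unheated positive electrospray source, tranexamic acid appears chiefly as [M+ACN+H]⁺, 41 units above [M+H]⁺, and faster LC flow widens the gap. This matters when an assay has to reach low concentrations. The analyst then scans a standard through the column and, if the adduct is large, compares both precursors in low-level spiked matrix.

In the present case, the lowest expected concentration is sixty times the validated quantification limit. So far above that limit, the two precursors give the same concentrations. Using a minor ion does not make the results read low, because calibrators and patient samples are measured through the same ion and normalized to the same labeled standard. Changing the precursor would require further validation without changing the clinicians' answer.

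The work therefore follows the ordinary routine.

1. Retain the validated eluent, flow, source settings and transitions.
2. Prepare plasma calibrators across the validated range, along with blanks and quality controls that cover the expected concentrations.
3. Add the same amount of labeled standard to calibrators, controls and patient samples, and extract them alike. Include samples from both regimens in each batch.
4. Divide each analyte peak area by its internal standard area, and fit the calibration with the validated model and weighting.
5. Apply the established acceptance criteria to the calibrators and controls, then read off the patient concentrations.
6. Confirm that each result lies within the validated range, and handle any exception under the laboratory's existing procedure.
7. Calculate the mean for each regimen and the difference between them, with a confidence interval.

The assay already has all the sensitivity that this comparison needs. The laboratory should keep [M+H]⁺ and run the method unchanged.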